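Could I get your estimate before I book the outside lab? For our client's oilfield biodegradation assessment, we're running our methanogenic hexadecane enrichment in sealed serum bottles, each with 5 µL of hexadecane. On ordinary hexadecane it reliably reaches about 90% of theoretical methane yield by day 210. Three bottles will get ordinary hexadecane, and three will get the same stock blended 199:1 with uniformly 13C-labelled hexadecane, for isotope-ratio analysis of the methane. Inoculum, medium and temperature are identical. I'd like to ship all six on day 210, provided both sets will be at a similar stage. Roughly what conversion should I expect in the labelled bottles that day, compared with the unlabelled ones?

Both sets share inoculum, medium, temperature and nearly all their substrate, so I need to find something in the remaining half percent that could shift a seven-month incubation. Each labelled bottle receives about 25 nL of labelled hexadecane, roughly 19 µg, with the other 4.975 µL coming from the ordinary stock.

Could the isotope itself slow things? Carbon isotope effects on rates are typically a few percent, and here they apply to one molecule in two hundred. Even if those molecules went entirely untouched, conversion would fall by less than half a percentage point. Overall 13C rises only from about 1.1 to 1.6 atom percent, far too little to disturb the cells.

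The labelled material does have a different manufacturing history, and might carry residual solvent or synthesis by-products. That would deserve attention if it were the whole substrate, since a longer lag in a slow consortium can cost weeks. But a 1% impurity here amounts to about 0.2 µg per bottle, or a few micrograms per litre in tens of millilitres of medium. I have no reason to expect inhibition at that level. Nor does the blend meaningfully change the oil's solubility or surface area.

As for faults common to both sets, leaking stoppers or a weak inoculum could lower all six together, but the enrichment reliably reaches its yield under these conditions. Dispensing 5 µL and ordinary variation in lag will scatter the bottles more than the label does, without favouring either set. At 90% of theoretical yield they should also be near their plateau, where small timing differences shrink.

I expect about 90% of theoretical methane yield in the labelled bottles on day 210, the same as the unlabelled ones within normal bottle-to-bottle scatter. I am confident of that. Book the lab and ship all six on day 210.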